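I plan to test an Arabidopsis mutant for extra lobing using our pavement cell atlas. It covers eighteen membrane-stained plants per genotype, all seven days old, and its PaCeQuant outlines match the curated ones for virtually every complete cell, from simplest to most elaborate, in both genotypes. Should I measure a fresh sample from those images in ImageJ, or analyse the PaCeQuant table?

An automated table lists only what the program accepted, and acceptance can bias a result when the rejects differ from the rest. Geneticists meet this when discarding very common variants hides harmful mutations carried along by beneficial ones, inflating estimates of adaptation. In your field, segmentation seems to lose large, deeply lobed cells, which can pull a mutant like yours toward wild type. A null result would ordinarily need independent tracing.

That bias requires cells to be missing or wrongly drawn. In these very images, virtually all are present and correct in both genotypes, including the elaborate ones, so further tracing would repeat a comparison you already have. Use the PaCeQuant table. Compare circularity, solidity and lobe counts, treat each plant as a replicate, and report the differences with confidence intervals.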